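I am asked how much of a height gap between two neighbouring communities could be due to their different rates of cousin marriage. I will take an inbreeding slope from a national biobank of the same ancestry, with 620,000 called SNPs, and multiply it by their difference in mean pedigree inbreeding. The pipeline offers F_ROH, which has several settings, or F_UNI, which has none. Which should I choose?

I will be estimating a slope on one scale and spending it on another. That works only if a unit of my measured variable means a unit of the real thing. If some of its range is just static, each measured unit buys less change in the outcome.

Some of F_UNI's range comes from common alleles pairing up by luck, and that share can be large if the biobank is mostly outbred. The alleles behind inbreeding depression seem to be mainly rare, so that luck probably does little to height. I would multiply a diluted slope by a real difference in inbreeding, explain too little of the gap, and perhaps blame diet for the remainder.

So F_ROH is worth its settings, because long homozygous tracts make the rare alleles inside them homozygous as well. I will call tracts of at least 1.5 Mb and 50 SNPs on the unpruned calls, and divide their total by 3,000 Mb. Since other groups have had varying results, I will verify that the F_UNI slope falls short by about the factor var(F_ROH)/var(F_UNI). Provided it does, I will carry the F_ROH slope and its confidence interval into the calculation.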